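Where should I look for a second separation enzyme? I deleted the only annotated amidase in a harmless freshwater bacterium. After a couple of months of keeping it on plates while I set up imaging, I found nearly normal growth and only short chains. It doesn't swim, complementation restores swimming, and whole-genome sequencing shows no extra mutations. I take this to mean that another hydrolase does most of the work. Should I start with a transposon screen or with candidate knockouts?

Hold off on both until you know the mutant was mild when it was new. An amidase knockout can start out very sick and improve greatly in around five passages, with nothing turning up in its genome. The evidence is from just one species and the mechanism is unknown, but you can test your own strain.

Revive stocks from the day of isolation, or make several independent knockouts and freeze them promptly, including the runts and sticky ones. Score them on plates at once. Counting construction steps, passage them beside the parent until they match your current strain, with at least five transfers. Save intermediates and compare stages together with minimal regrowth. Check growth, texture and all chain lengths in gentle wet mounts, especially very long chains and clumps.

Swimming can stay defective while other traits recover. Complementation and sequencing of both stages are worthwhile, but cannot show that severity was preserved.

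If fresh isolates are equally mild, your search is better founded. If they are severe, report both states with passage numbers, because this amidase matters much more than you thought.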